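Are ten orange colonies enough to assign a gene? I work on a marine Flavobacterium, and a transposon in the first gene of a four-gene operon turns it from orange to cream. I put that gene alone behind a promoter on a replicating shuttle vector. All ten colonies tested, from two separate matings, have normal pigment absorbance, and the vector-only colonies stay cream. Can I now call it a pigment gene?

**Best answer:** Not yet. Your transposon may silence the other three genes, and your plasmid could switch them back on. Even a replicating vector can cross over with the chromosomal gene beyond the insertion, putting its promoter ahead of the remaining operon. All ten colonies could share this outcome, and the empty vector lacks the matching sequence needed to mimic it.

Split each culture between pigment extraction and RT-qPCR of the three later genes, including wild type, mutant and vector-only controls. Then test the orange clones for insertion loss with chromosomal primers outside the cloned region, and for integration with one vector primer and one chromosomal primer.

If colour returns while the later genes stay silent, your gene suffices for rescue. If their transcripts return too, you have only implicated the operon. In that case, give the mutant just the downstream genes, confirm their expression, and see whether colour returns.

The recombination explanation rests on limited, indirect evidence, and its frequency is unknown, so let your own clones settle it.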